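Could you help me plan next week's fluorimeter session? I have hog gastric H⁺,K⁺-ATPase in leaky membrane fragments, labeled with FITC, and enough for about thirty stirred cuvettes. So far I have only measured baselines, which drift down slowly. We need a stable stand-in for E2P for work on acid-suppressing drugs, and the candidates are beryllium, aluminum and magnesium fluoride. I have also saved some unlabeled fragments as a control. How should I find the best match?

The usual approach is to rank all three by fluorescence change, but aluminum fluoride can quench FITC strongly and apparently nonspecifically. Genuine signals are under a tenth of baseline, so the artifact can pass for a distinct conformation. Your unlabeled fragments would miss it, as would omitting fluoride, because neither control contains both dye and complex. Here is what I would do.

1. Reserve aluminum fluoride for structural work or radiolabeled antagonist binding. This decision matters most.
2. For each run, stir fresh membranes at about 7 µg/mL in potassium-free buffer with 1 mM MgCl₂, at pH 7.0 and 37 °C. Excite at 495 nm, collect at 515 nm and record the drift.
3. Make your reference, true E2P, with 5 mM MgCl₂ and 5 mM phosphate. It should brighten by roughly 8%, with a half-time around 20 seconds.
4. Give a second sample 1 mM BeSO₄ and 4 mM NaF. Look for a similar rise within seconds.
5. Give a third 5 mM MgCl₂ and 10 mM NaF. It should dim by roughly 8%, with a half-time around 70 seconds. Allow at least seven half-times, so about nine minutes.
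6. Correct for drift and dilution, then compute 100 × (plateau − baseline)/baseline. Choose the analog that matches the reference in sign and size.
7. Compare each half-time with that of inhibition or phosphorylation. Agreement within about twofold is supportive. Measure activity with p-nitrophenyl phosphate, because FITC blocks ATP binding.
8. Try every complete mixture on free dye and denatured labeled fragments, monitoring pH because acid dims fluorescein. Any response signals interference. Reconsider aluminum only if it passes at a fully inhibitory concentration, and never subtract its quenching, since bound and free dye may behave differently.

A direct reaction with the dye remains unproven. Also, even a good fluorescence match will not tell you whether the luminal gate is open to your drugs.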